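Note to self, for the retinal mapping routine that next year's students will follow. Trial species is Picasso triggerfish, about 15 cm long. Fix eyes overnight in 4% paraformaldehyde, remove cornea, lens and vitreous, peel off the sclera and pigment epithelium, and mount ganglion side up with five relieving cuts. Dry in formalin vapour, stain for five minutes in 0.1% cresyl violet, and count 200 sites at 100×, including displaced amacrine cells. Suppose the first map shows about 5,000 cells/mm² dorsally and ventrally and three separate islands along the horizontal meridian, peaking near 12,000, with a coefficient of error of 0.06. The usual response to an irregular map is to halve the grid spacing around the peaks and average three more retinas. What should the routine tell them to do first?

Three islands in a row could be real specialisations, or they could be one horizontal streak with two stretches undercounted. Either is plausible in a reef fish, so I need to consider what could put dips along that line.

Sampling noise is possible, but the coefficient of error does not settle it, since 0.06 describes the estimated total and says nothing about local bias. Displaced amacrine cells would more likely soften the contrast than carve out islands. Uneven shrinkage and interpolation across relieving cuts could distort the contours, though those can be recognised on the existing mount.

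What the students actually count is somata that have taken up dye and can be seen. The stain has five minutes to enter from the vitreal surface, through the nerve fibre layer and any vitreous left behind. Fixed vitreous can cling in transparent patches, and central retina tends to have thicker axon bundles and stacked somata. Pale or buried cells would then be recorded as absent cells, just where the density should be highest. Nothing in the routine checks for this. A finer grid would map those patches more sharply, and three more retinas prepared identically could repeat the error or blur real peaks.

The slide itself can help separate these readings at almost no cost. A true trough should show crisp, well-stained, widely spaced cells. A false one should show faint profiles, overlying material, damage or uncounted cells in deeper focal planes.

I will have the routine send them back to the microscope first, to compare the gaps with the peaks while focusing through the whole ganglion cell layer. If the gaps are obscured or pale, they should clean, restain and recount before sampling further. I am confident in that order, although a hidden continuous streak remains only a possibility until they look.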